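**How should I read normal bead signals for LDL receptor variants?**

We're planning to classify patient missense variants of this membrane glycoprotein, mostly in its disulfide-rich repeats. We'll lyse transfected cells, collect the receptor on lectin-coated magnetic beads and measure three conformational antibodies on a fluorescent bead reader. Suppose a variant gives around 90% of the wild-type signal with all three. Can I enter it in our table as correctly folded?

**Best answer**

All three readings come from receptor that has been solubilized and captured on lectin. Three antibodies agreeing on that preparation can't tell you how another preparation would behave.

With hepatitis C E1E2, another disulfide-rich membrane glycoprotein, mutants can pass lectin-capture ELISA while appearing globally misfolded by flow cytometry of fixed, permeabilized cells. Nobody has settled why, or which is more accurate. That makes it a risk for your receptor and beads, and checking takes only a few plates.

Titrate on wild type first. Take roughly ten passing variants, covering buried sites, conserved sites and the ones you care about most. Split replicate transfections between beads, at both usual and linear-range antibody dilutions, and flow, using 4% paraformaldehyde followed by 0.1% saponin. Bring along wild-type, mock, misfolded and expression controls. In each assay, flag variants whose mock-subtracted signals are all under half of wild type.

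Keep the beads if the calls match, using the diluted conditions if that's what it takes. Mark persistent mismatches as format-dependent, retest their region both ways and measure stability or LDL uptake. For now, enter "retains antibody binding after lectin-bead capture" in your table.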